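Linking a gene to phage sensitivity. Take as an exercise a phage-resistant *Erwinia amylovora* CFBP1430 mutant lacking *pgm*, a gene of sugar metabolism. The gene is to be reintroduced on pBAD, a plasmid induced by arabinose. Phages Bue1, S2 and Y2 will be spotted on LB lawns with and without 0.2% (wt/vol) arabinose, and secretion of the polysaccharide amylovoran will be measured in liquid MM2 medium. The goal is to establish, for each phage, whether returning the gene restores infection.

Comparing induced with uninduced cells assumes that the inducer does nothing except turn on the gene. Here that assumption fails. In this mutant on LB, 0.2% arabinose restores infection by Bue1 and S2 with no copy of *pgm* present. The mechanism has not been worked out. The essential comparison is therefore with the mutant carrying empty vector, the same plasmid without the gene, given the same arabinose.

1. Prepare lawns of the empty-vector mutant, the complemented mutant and the wild type. The wild type shows that the phages are active, but it cannot expose rescue by arabinose because it is sensitive either way.
2. Plate each strain with and without arabinose, keeping the sugar stock, dose and medium the same across strains.
3. Spot a dilution series of each phage on all six lawns, and score each phage separately. Arabinose alone does not restore Y2 infection of this mutant, so Y2 cannot stand in for the other two.
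4. Where the induced empty-vector mutant stays resistant and the complemented strain becomes sensitive, credit the gene. Rescue without arabinose also counts, provided the empty vector gives none.
5. Where arabinose alone rescues, count plaques on both induced mutant strains. Calculate titer as plaques divided by the product of the volume spotted and the dilution, such as 10⁻⁶. Credit the gene only with the gain over the empty vector.

The amylovoran assay cannot replace these plates. Arabinose does not restore the mutant's secretion in MM2, so that assay is a sound test of complementation but gives no warning about plaques on LB.

The empty vector exposes the sugar's effect without removing it, and equal titers leave the gene's role undecided. Read Y2 and amylovoran in the usual way. For Bue1 and S2, report any additional rescue, and if there is none, first try the native *pgm* promoter or a non-sugar inducer.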